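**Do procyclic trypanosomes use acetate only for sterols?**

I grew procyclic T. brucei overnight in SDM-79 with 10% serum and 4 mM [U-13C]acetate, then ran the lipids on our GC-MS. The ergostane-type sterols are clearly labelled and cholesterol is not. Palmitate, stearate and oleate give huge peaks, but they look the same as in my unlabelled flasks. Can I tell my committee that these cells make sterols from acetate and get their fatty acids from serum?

**Best answer**

Not yet, because those huge peaks could be hiding synthesis. Excess enrichment is incorporated tracer carbon divided by total pool carbon. Your cells hold roughly five to ten times more fatty acid than sterol, and scavenging can fill that pool without any extra acetate. Equal incorporation would therefore give five to ten times less enrichment, which can vanish into the natural 13C background.

Estimate that ratio from independent figures for incorporation and pool size. If it approaches the scatter among your unlabelled flasks, switch to 14C, which has negligible background:

1. Incubate 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate.
2. Extract the lipids and transesterify in methanol and sulfuric acid (40:1) at 80°C for an hour.
3. Separate methyl esters from sterols by thin-layer chromatography and count both bands.
4. Divide band dpm by the medium's dpm per nmol of total acetate, then normalise to time and cell number.

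Expect roughly similar incorporation, although this varies with metabolism. Meanwhile, tell your committee that fatty acid enrichment was below detection.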